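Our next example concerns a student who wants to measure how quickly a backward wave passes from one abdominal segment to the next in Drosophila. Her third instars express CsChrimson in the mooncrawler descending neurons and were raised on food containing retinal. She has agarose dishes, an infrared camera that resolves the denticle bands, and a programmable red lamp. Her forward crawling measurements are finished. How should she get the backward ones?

Most people would switch on the red lamp and film, and here they would be right. Recall when backward crawling is hard to collect. A wild-type larva rarely offers more than two waves in succession, so we give it a persistent stimulus by leaving a filament of dental floss tied around its thorax. But this student's animals have a light-gated channel in neurons that command backward locomotion. She can already drive repeated waves without touching them, and a knot would only add handling.

She should let each larva settle, record under infrared, and apply red light with rests between presentations. From straight bouts of at least three waves, she measures the lengths of A1 through A7. She finds the dominant frequency f in A7 and checks that each segment is significantly coherent with A7 there. Unwrapped phase in degrees, divided by 360f, gives delay, and the absolute slope of delay against segment number answers her question. She then reports the result as optogenetically evoked backward crawling.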